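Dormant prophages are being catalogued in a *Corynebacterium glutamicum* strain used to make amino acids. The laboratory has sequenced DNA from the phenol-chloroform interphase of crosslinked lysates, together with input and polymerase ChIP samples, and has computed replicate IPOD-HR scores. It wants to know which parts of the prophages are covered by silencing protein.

Interphase reads at a locus are proportional to its abundance multiplied by its recovery, while input reads reflect abundance. Thus log(IPOD/input) measures relative recovery. Nothing in this relation requires bound protein to increase it. Indeed, AT-rich H-NS regions in *Vibrio cholerae* are often depleted, for reasons still unproven. An enrichment search alone would miss any silencer behaving that way.

With the sign unknown, call sustained domains of at least 1,024 bp on the smoothed z-scores, and then separately on their negatives, recomputing the 90th-percentile threshold.

The final score also subtracts a polymerase term, so a trough could reflect either poor recovery or heavy transcription. To distinguish them, accept only troughs already present before subtraction. Require low polymerase occupancy, reproducibility, and adequate unique input coverage for either sign.

Finally, determine which class carries the silencer. Inspect known silenced loci, and test both classes for AT content and mobile elements with length-preserving permutations before filtering on composition. That assignment stays provisional until binding or deletion data support it.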